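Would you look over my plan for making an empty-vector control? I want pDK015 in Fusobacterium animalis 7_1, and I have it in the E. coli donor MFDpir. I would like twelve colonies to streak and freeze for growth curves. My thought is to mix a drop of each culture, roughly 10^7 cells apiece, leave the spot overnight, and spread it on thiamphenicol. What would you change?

Above all, use far more recipients. Untreated F. animalis gives 10^-8 to 10^-7 transconjugants per recipient, so your drop would average between 0.1 and 1 colony. Dividing the twelve you want by those frequencies gives 1.2 × 10^8 to 1.2 × 10^9 recipients, and I would work to the larger number.

Also pretreat them. With your strain, donor and plasmid, brief ethanol exposure raises transconjugants per recipient about fourfold. A 15-minute heat shock at 42°C gives no significant gain, so leave that out.

1. Grow the donor for 9 hours at 37°C in LB with diaminopimelic acid (DAP).
2. Grow the recipient anaerobically for 6 hours at 37°C in tryptic soy broth with 5 µg/mL hemin and 1 µg/mL menadione.
3. Harvest each at 3,500 × g for 5 minutes and wash in growth medium.
4. Hold the recipient in 12% (vol/vol) ethanol for 15 minutes, then wash it again.
5. Combine it with the donor in 1 mL of the supplemented broth and pellet at 1,500 × g for 5 minutes.
6. Spot onto Columbia agar with the same hemin and menadione plus 300 µM DAP, and mate anaerobically for 18–20 hours.
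7. Recover the whole spot and select anaerobically on 5 µg/mL thiamphenicol without DAP, which keeps the donor from growing.

Don't shrink the culture on the strength of the fourfold gain. It is a ratio, and killing recipients could raise it without adding colonies. Should the yield disappoint, divide replicate cultures into equal ethanol and mock portions, mate each, and keep ethanol if total colonies rise, lowering or dropping it otherwise.

For next week, start with 1.2 × 10^9 recipients, treat and wash them as above, and plate everything so that you can pick your twelve.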